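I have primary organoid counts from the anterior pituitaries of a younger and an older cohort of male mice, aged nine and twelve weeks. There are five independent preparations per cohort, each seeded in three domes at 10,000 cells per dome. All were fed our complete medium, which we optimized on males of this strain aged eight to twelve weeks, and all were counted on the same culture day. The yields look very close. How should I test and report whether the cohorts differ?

You can analyze the counts you already have. Similar yields at two ages deserve suspicion when one group is neonatal, because the many supplements in adult pituitary medium hold back outgrowth from pup cells and can conceal a large difference. That situation requires culturing both ages in a reduced formulation alongside the complete one. Your nine-week and twelve-week animals are all young adults, within the range for which your medium was optimized, so it is a fair common condition.

Average the three domes from each preparation and divide by 10,000 to obtain organoids per cell seeded. This leaves five independent values per cohort. Show all ten on a plot, run an unpaired two-sample test, and give the difference in means with a 95% confidence interval. Avoid treating the thirty domes as independent.

If the interval includes zero, write that you detected no difference in primary organoid formation under your standard conditions. Add how large a difference the interval still allows, since five preparations cannot establish that the cohorts are identical.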